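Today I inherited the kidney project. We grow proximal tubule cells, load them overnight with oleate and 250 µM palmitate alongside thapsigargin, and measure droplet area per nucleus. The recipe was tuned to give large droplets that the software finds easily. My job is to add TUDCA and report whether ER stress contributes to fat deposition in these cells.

A recipe tuned for large droplets could hide rescue completely. That can happen in hepatocytes, though I must establish the range for kidney cells myself. I will fix oleate at 25 µM and step palmitate through 0, 50, 100 and 250 µM. Each step gets fatty acids alone (F), added thapsigargin (S), and TUDCA-pretreated versions of both. My deciding comparison belongs at the lightest load where S clearly exceeds F. There I will ask what fraction of S − F disappears with TUDCA. A negative at 250 µM alone would settle nothing.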